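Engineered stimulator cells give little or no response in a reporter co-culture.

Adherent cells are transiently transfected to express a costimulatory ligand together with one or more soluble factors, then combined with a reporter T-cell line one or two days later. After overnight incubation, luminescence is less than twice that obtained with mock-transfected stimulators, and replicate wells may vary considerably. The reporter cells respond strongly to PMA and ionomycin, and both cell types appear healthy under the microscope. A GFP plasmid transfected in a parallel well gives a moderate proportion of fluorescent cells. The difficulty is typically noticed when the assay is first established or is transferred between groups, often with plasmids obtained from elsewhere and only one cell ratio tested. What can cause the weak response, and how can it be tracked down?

The likeliest cause is a missing or inadequate T-cell receptor signal. Costimulatory ligands and cytokines usually do little alone in NFAT or IL-2 promoter reporters. PMA and ionomycin bypass the surface receptors, so that control only shows that downstream signaling and luciferase work.

The quickest test is to titrate anti-CD3, at roughly 0.01 to 1 µg/mL, with both mock and transfected stimulators. Costimulation shows best at a suboptimal dose. If soluble antibody works poorly, crosslink it or express membrane-anchored anti-CD3 on the stimulators. Include anti-CD3 plus anti-CD28 as a positive control.

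If the response stays weak, check the following in order:

- The reporter may not detect the pathway. Stain for the relevant receptors, since Jurkat cells generally need 4-1BB introduced, for example. NF-κB reporters suit 4-1BB and OX40, IL-2 promoter reporters suit CD28, and many cytokines need a STAT reporter.

- The stimulators may express too little. GFP in another well says nothing about the actual plasmids, so sequence them, stain for the ligand on the day of co-culture and measure secreted factors by ELISA. Compare with the ligand plasmid alone, keeping total DNA constant, to reveal competition or an inhibitory factor. If a 2A construct gives normal secretion but little surface ligand, check the gene order. A type II ligand such as 4-1BBL may barely reach the surface when it follows a secreted protein, so move it first and stain again.

- The ratio or timing may be wrong. With about 50,000 reporters per well of a 96-well plate, try stimulator-to-reporter ratios from 1:10 to 2:1. Read at six hours as well as overnight, because the signal may peak early.

- Handling may remove the stimulus. Changing the medium discards secreted factors, and trypsin can cleave ligands, so retain some conditioned medium and detach with EDTA.

To reduce variation, transfect one batch, then count and distribute it into triplicate inner wells. If expression remains patchy, use sorted or stable stimulators. An agonist antibody or crosslinked recombinant ligand provides both a fallback and a useful check: if it works, the problem lies with the stimulators.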